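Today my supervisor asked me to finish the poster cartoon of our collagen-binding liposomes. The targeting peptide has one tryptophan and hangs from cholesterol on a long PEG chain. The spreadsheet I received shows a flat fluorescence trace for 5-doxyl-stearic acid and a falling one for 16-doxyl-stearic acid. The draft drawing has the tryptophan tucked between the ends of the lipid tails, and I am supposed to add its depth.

I cannot get a depth from these traces. A buried tryptophan would usually feel both probes, whereas 16-doxyl alone can quench an exposed one, probably by curling up to the interface.

I will compare acrylamide quenching and emission spectra with and without liposomes. Only strong protection together with a blue shift would justify the draft. I also need a di-8-ANEPPS binding titration, since free peptide would look exposed too. If the peptide binds, remains readily quenched and emits near 350 nm, I will move the tryptophan up to the headgroups and leave the cholesterol embedded.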